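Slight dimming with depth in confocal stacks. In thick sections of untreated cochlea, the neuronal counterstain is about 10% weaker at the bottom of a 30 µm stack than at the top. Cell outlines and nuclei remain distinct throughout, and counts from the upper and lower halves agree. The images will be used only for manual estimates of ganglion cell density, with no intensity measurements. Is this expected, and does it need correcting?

Yes, this is expected, and it doesn't need correcting. Tissue scatters and absorbs light, and any refractive index mismatch adds spherical aberration with depth, so a 10% loss over 30 µm is modest. What matters for density estimates is whether you miss deeper cells, and your distinct outlines and matching counts in the two halves indicate that you don't.

Keep your current settings and carry on counting. Use the same rule throughout, such as counting each nucleus once as it first comes into sharp focus, excluding those already in focus in the top plane. If the deeper planes are more comfortable to read with the display brightness raised, that is fine, since it leaves the raw data unchanged.

Correction would only be worthwhile if you moved to thicker sections and began losing nuclei at the bottom. In that case, match the mounting medium to the objective's immersion medium first, then increase laser power with depth if necessary. For now, save the comparison of upper and lower halves, as it makes a useful sentence in your methods.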